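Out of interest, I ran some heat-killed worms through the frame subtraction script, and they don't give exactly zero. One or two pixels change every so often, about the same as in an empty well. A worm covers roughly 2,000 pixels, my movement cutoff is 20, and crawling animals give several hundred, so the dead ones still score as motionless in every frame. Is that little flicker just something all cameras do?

Yes, that's normal camera noise. Photons arrive randomly and the sensor adds a little electronic noise, so occasionally a pixel changes enough between frames to be counted. That's why your empty well shows it too.

With noise at one or two pixels, a cutoff of 20 and crawling at several hundred, you have a comfortable margin on both sides. Your dead worms score exactly as they should, so carry on with the settings you have.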